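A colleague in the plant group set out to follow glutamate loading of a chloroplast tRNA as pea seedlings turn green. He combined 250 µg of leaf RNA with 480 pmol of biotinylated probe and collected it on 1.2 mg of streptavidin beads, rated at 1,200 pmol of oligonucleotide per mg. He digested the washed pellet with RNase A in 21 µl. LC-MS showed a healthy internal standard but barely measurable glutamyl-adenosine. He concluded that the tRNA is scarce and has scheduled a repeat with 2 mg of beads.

Cut the beads to 0.5 mg before changing anything else. That figure comes from multiplying the 480 pmol of probe by 1.25 and dividing by the capacity of 1,200 pmol/mg. His first pellet could already bind three times the probe present. When digestion takes place on the beads in so little liquid, even a twofold surplus can remove more than half the signal, perhaps by hampering the enzyme or retaining product. His weak peak therefore does not establish scarcity, and 2 mg would probably weaken it further. The healthy standard offers no reassurance, because it goes in after the beads are gone.

The repeat should run as follows.

1. Incubate the probe and 250 µg of leaf RNA at 50°C for an hour in 500 µl of 2× SSC (pH 4.8). Let it cool, bind it to the reduced pellet, and wash with the same buffer.
2. Take up the beads in 10 µl of buffer. Digest for ten minutes at room temperature with 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Stop with 2.2 µl of 50% trichloroacetic acid.
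3. Spin, withdraw a set aliquot, and spike it with a set amount of leucine-enkephalin. Measure the remaining liquid, as carryover from washing varies.
4. Divide the combined 2′ and 3′ peak areas by the standard's area, then multiply by total supernatant volume over aliquot volume.
5. Verify that omitting RNase or substituting an unrelated probe abolishes the product.

If the peak remains faint, his next move should be more leaf RNA.

The calculated mass is only a starting point, with slim evidence behind it. He should divide one extract among triplicates at 0.25, 0.5, and 1 mg and select the least that performs near the maximum. That mass and a single RNA input should serve throughout greening, or shifts in recovery will resemble biology.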